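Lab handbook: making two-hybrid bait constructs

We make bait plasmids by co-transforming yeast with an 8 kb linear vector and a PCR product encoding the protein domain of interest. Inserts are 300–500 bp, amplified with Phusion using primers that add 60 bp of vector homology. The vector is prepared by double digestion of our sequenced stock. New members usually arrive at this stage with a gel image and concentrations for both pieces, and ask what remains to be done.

1. Confirm where the long piece came from. PCR products above roughly 3–4 kb can lack terminal overlaps despite a normal band, and need their ends tested by re-amplification. Our only long piece is cut from a plasmid and the amplified inserts are small, so the ordinary checks suffice.
2. Accept a single insert band of the predicted size, and keep using Phusion. There is no reason to trade away accuracy for products this short.
3. Gel-purify the digested vector. Uncut plasmid transforms very efficiently and produces colonies with no insert.
4. Transform about 100 ng of vector with a threefold molar excess of insert, and select for the vector marker. The excess favours repair of the gap by the insert.
5. Plate a vector-only transformation alongside. This shows how much growth comes from uncut or reclosed backbone.
6. Screen several colonies by PCR across both junctions, because growth shows only that the marker is present.
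7. Sequence the insert and its junctions in the clone you keep, since the bait must be in frame and free of mutations.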